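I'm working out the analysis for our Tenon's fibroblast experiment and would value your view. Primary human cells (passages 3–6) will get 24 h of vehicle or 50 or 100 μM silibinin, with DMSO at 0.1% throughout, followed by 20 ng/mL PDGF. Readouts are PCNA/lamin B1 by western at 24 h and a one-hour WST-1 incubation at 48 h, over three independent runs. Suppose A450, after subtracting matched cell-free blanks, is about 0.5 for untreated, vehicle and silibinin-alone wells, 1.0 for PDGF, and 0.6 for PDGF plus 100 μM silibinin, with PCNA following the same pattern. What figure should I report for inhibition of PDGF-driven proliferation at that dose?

I'd report about 80% inhibition of the PDGF-driven increase at 100 μM. PDGF raises the signal from 0.5 to 1.0, so the response is 0.5. With silibinin, it rises from 0.5 to 0.6, leaving 0.1. That gives 1 − 0.1/0.5 = 80%. Comparing 0.6 directly with 1.0 would give 40%, but that includes the baseline signal the cells produce without PDGF.

Could the drug just be killing cells at that dose? If it killed enough to account for this drop, I'd expect the silibinin-alone wells to fall well below vehicle, and they stay at 0.5. PCNA also falls relative to lamin B1, which points to less proliferative activity in the cells present. So toxicity isn't a persuasive explanation here. DMSO is matched, and vehicle equals untreated, so the solvent isn't contributing either.

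I'd calculate the percentage within each run, then give the mean and SD of the three, worded as "100 μM silibinin inhibited PDGF-induced proliferation by approximately 80%, measured by WST-1 at 48 h," with PCNA as supporting evidence.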